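How long should you wait before deciding that something doesn't work? Many blood-brain barrier models made from human stem cells seal in two days. Mouse versions look hopelessly leaky at that age, but seal in about a week.

Similarly, a burst of oxidants from stimulated white blood cells peaks within fifteen minutes in pigs, but takes nearly an hour in horses, so short recordings undersell it. Neither lag is understood, but both make the tardy look incompetent.

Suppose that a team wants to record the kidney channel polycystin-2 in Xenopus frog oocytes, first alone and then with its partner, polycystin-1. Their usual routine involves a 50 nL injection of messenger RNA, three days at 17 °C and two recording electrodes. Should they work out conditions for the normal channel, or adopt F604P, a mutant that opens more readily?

Their routine was built around speedier proteins. Judged by it, the normal channel would share the fate of the mouse barrier and horse blood, and the mutant would seem the only choice. Yet 90 ng of normal RNA, which produces nothing detectable on days three to five, produces measurable current on day seven, possibly because channels reach the surface slowly.

The mutant, meanwhile, can give the opposite answer about the partner. Polycystin-1 roughly doubles normal current but cuts inward current through F604P. The team should choose the normal channel, inject 90 ng into ample oocytes, and record a week later against equally aged, water-injected cells.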